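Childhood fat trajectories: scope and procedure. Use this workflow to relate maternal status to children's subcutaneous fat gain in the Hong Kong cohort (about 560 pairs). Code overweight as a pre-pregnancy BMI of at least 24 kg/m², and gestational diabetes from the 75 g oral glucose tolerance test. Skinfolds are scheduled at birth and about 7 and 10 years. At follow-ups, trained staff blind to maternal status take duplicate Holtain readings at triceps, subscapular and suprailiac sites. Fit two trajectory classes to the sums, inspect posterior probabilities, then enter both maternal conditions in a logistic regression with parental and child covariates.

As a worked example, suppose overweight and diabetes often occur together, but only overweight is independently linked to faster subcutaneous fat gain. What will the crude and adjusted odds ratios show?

Let's draw an arrow from maternal overweight to faster fat gain, and a link between overweight and diabetes, with no arrow from diabetes to gain. Mothers with diabetes then differ from their comparison group in a second way, because more of them are overweight. Their children will fall into the faster class more often even though diabetes contributes nothing.

Now we ask whether the measure could change that picture. Skinfolds miss visceral fat, so another measure might give different associations. But our question concerns subcutaneous fat, which is what the calipers sample. Their errors may not cancel completely, since thick folds are harder to read. To erase the association, though, those errors would have to scramble many children between classes, and to invent one they would have to track maternal status. With trained, blinded staff and duplicate readings, we expect mild blurring at most, and the posterior probabilities will show how cleanly the classes separate.

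We should also ask whether adjustment really cancels the weight difference. Within each side of the 24 kg/m² cutoff, mothers with diabetes may still be somewhat heavier. If fat gain rises continuously with maternal BMI, a little confounding will remain. It would take a steep gradient and a large within-category difference to produce a convincing diabetes effect, so we expect only a small residue, which we can check by entering BMI continuously.

So, for membership of the faster-gaining class, we expect both crude odds ratios to be above 1, with overweight probably the larger. After mutual adjustment, overweight stays above 1, while diabetes falls towards 1, with a confidence interval that will probably include it. The overlap between the conditions widens the intervals somewhat, but about 560 pairs should let us separate them unless they almost always coincide. We would read the crude diabetes association as confounding by maternal overweight.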